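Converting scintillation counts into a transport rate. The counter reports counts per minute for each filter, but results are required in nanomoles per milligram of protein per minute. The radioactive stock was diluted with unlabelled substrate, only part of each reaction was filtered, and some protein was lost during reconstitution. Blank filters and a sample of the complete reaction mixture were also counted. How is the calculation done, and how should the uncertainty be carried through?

Use the reaction mixture sample as your calibration. Divide its background-corrected cpm by the nanomoles of substrate in that sample, labelled plus unlabelled. This accounts for isotope dilution, and counting efficiency cancels if quenching matches, so ideally spot it on a filter in the same cocktail.

The rate is (sample cpm minus blank cpm) / (cpm per nmol × mg protein filtered × minutes). Protein filtered is the nominal amount per reaction multiplied by the reconstitution recovery and the fraction filtered. Measure recovery by amido black assay or gel densitometry, since lipid disturbs many assays.

For example, 2 µL of 100 µM substrate giving 20,000 cpm means 100,000 cpm/nmol. Starting with 4 µg protein, 50% recovery and half the reaction filtered leaves 0.001 mg. A net 5,000 cpm at 0.5 minutes then gives 100 nmol/mg/min, provided uptake is still linear.

For uncertainty, combine the absolute errors of sample and blank in quadrature, then do the same with the relative errors of everything multiplied or divided. Errors of 5% in net counts, 2% in calibration, 2% in volume and 15% in protein give 16%. Replicate scatter already includes counting noise, while shared calibration and protein errors do not shrink with more filters.

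For publication, calculate one rate per independent reconstitution and report the mean and standard deviation of at least three.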